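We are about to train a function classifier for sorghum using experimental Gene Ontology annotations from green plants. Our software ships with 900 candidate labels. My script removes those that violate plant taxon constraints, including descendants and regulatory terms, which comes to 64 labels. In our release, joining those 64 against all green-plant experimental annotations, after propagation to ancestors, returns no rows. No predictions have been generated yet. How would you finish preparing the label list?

Delete the 64 labels as planned and move on to training.

Removing whole branches is harmful when terms curated for plant genes lie beneath, or regulate, a term marked as non-plant. Real functions then vanish with the branch, and the remedy is to assemble the allowed terms from clade-wide experimental evidence and their ancestors, reviewing each conflict. Your empty join shows that this does not occur among your labels. It covered all green plants and included propagated annotations, so the deletion costs you no positive training examples. You also have no existing predictions to move to broader terms.

Count the examples for each of the remaining 836 labels, and set aside any with too few to train and evaluate. Split the proteins so that close homologs stay together, fit the model, and assess it on held-out experimental annotations. Save the release identifiers and the deletion list with the model. Repeat the join whenever you update the ontology or annotations, or enlarge the label list.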